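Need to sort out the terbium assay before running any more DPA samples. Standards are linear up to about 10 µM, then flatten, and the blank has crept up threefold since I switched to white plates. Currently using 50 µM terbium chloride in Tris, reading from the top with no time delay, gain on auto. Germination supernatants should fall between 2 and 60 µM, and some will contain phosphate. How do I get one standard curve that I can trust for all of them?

I'd switch to time-resolved reading and dilute everything into the linear range. White-plate background probably explains the blank, while the plateau suggests detector saturation or too little available terbium.

1. Reread at lower, fixed gain. If the curve straightens, it was the detector. Otherwise, try more terbium.
2. Use black plates, excitation near 275 nm, emission at 545 nm, a 50 µs delay and a 1 ms window.
3. Use fresh terbium, 100 µM final, in acetate at pH 5.6 to avoid hydrolysis.
4. Dilute samples tenfold, giving 0.2 to 6 µM, against 0 to 8 µM standards in matching buffer.
5. Phosphate ties up terbium, so check for 90 to 110% spike recovery. If it's low, I'll dilute further, try aluminium chloride, or germinate without phosphate.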